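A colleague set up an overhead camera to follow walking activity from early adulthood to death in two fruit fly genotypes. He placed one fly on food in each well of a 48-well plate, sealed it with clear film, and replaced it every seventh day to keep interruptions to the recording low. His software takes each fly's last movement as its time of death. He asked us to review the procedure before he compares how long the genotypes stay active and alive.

Replace the plates every 2–3 days for both genotypes in a repeat run, accepting the recording gaps. Moist food under film produces condensation, the likely though unproven cause of accidental deaths in such wells. The software would count these as ageing, penalizing whichever genotype copes worse with wet surroundings. Use 96-well plates, because roomier arenas offer no protection and may reduce late survival. Keep the lighting even to limit temperature differences. Meanwhile, inspect the existing footage for flies stuck in droplets, and distrust any genotype gap that narrows in the repeat.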